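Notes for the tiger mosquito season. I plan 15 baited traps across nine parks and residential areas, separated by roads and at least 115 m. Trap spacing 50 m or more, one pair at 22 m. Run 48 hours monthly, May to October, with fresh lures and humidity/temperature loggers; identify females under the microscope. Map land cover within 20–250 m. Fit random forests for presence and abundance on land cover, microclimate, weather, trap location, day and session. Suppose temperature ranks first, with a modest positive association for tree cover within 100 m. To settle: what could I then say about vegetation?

A baited trap counts host-seeking females, reflecting both local numbers and flight activity. Temperature affects both and changes greatly from May to October, so its first rank says little against vegetation, which can only explain differences between places. Trees also act through shade and humidity, so the loggers may absorb some of their contribution.

Nearby traps could share mosquitoes or local conditions. Lures act over short distances, however, so direct competition mainly concerns the 22 m pair. That pair would need extreme catches and extreme tree cover to create the trend, which dropping one trap would reveal. Shared breeding sources, such as drains, could also raise catches across a site. If trees were irrelevant, such hotspots would usually give a trend that vanished when the responsible area was omitted. With nine separated areas, a weakly dispersing species and location already modelled, spatial dependence is more likely to reduce precision than to account for an association that fits this mosquito's use of shaded resting sites.

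The supportable statement is that tree cover within 100 m was modestly associated with higher female catches at these sites, allowing for weather and season. It rests on 15 positions in nine areas, and does not establish causation or single out 100 m as the true biological scale.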